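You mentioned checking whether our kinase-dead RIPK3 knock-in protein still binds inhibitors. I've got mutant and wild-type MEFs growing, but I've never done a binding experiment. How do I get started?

I'd start with a dye-based thermal shift on purified wild-type and mutant mouse RIPK3 kinase domains, which doesn't require kinase activity. The cellular version (CETSA) is tempting with MEFs growing, but the standard inhibitor GSK′872 generally doesn't shift endogenous RIPK3, so even wild type would probably look unbound.

1. Ask a protein facility to make both domains in insect cells.
2. Mix about 10 µg protein with SYPRO Orange in 25 µL, adding 30 µM GSK′872 or matched DMSO.
3. Heat from 25 to 80 °C at 1 °C per minute in a qPCR machine.
4. Truncate each trace after its peak and fit a Boltzmann sigmoid for the melting temperature. A shift of around 2 °C or more across three independent experiments is good evidence of binding.

Get wild type working first, and compare each genotype with its own DMSO curve, because the mutation itself may change stability. If both shift, titrate threefold from 30 to about 0.03 µM, since one high dose can hide weaker binding. If only wild type shifts, the mutant probably binds poorly, but confirm that another way. Use calorimetry for a true affinity, or NanoBRET with tagged constructs, checking that the mutant still binds the tracer.

CETSA is only worth pursuing if another ligand, perhaps GSK′843, reproducibly shifts wild type. To check:

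1. Blot both lines for RIPK3, because MEFs can lose expression with passage and the mutant may be less abundant.
2. Treat about 10 million cells per condition with 10 µM inhibitor or DMSO for one hour. Include 20 µM zVAD in both, since these inhibitors can trigger apoptosis.
3. Resuspend in 0.5 mL PBS with protease inhibitors, keeping the drug or DMSO present.
4. Heat 50 µL aliquots for three minutes, one per temperature from 37 to 61 °C in 3 °C steps, then leave at room temperature for three minutes.
5. Freeze and thaw three times using liquid nitrogen, then spin at 20,000 g for 20 minutes at 4 °C.
6. Blot equal volumes of supernatant, avoiding the pellet, and normalize to the 37 °C sample. Don't equalize total protein, since heating removes it.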